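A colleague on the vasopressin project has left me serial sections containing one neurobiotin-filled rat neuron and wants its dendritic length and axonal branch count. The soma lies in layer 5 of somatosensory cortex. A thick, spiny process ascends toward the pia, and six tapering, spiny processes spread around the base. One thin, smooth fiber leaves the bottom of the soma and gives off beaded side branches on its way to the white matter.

Can I simply identify the axon and treat the rest as dendrites? I would hesitate with a vasopressin magnocellular neuron from the paraventricular nucleus. Those can send out several axon-like processes from the soma and proximal dendrites, and settling on one can hide projections inside the dendritic total.

This soma, though, is in cortical layer 5, and the cell has the ordinary form of a pyramidal neuron. The project it came from has no bearing on its anatomy. Such cells normally have a single axon, and the spines on all the other trunks identify them as dendrites. The beaded side branches come off the descending fiber, so they are ordinary collaterals.

I will go ahead with the standard reconstruction. The smooth fiber and its branches go in as one axonal tree, and the remainder as one apical and six basal dendrites. After aligning the sections and joining cut ends, I will correct for shrinkage, sum dendritic length and count axonal branch points, noting any endings where the fill fades.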